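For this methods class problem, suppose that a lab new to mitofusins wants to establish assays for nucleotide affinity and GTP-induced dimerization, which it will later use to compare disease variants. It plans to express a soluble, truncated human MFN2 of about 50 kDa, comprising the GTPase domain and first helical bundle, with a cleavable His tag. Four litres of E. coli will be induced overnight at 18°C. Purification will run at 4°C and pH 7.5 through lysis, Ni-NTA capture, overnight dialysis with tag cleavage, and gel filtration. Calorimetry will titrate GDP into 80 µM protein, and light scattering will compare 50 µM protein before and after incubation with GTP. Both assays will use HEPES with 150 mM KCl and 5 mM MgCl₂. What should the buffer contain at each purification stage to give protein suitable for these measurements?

We could use HEPES, salt, reductant and magnesium throughout, as is usual for a GTPase, so let's ask where that might let us down.

Would we need detergent? The construct is soluble and lacks the membrane anchor, so no. Oxidation is handled by a reductant, and TCEP suits both nickel resin and calorimetry. Imidazole could cause heats of dilution, but gel filtration removes it. Aggregation during dialysis is possible, so we have reason to keep salt fairly high and include some glycerol until the last step.

Should we add GDP for stability? That would occupy the very site we want to titrate. It also raises a harder problem, because the protein meets abundant guanine nucleotide inside E. coli. Some might stay bound, or hold a fraction in dimers, distorting both the affinity and our "before GTP" baseline. Dynamin-family proteins generally bind nucleotide weakly, which is reassuring, but a dimer could trap it.

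Does magnesium help us during purification, then? It is needed for hydrolysis, but is unlikely to be needed for folding, and it could favour nucleotide retention. We can cheaply leave it out until the end. EDTA may help release, provided we keep it away from the nickel column.

So we would lyse in 50 mM HEPES at pH 7.5, 400 mM NaCl, 20 mM imidazole, 5% glycerol and 0.5 mM TCEP, with EDTA-free protease inhibitors. We would wash extensively in that buffer with 30 mM imidazole and elute with 300 mM. Cleavage and dialysis would use 20 mM HEPES, 300 mM NaCl, 5% glycerol, 0.5 mM TCEP and 1 mM EDTA. Gel filtration would use 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 0.5 mM TCEP, with that same batch used for the pH-matched nucleotide solutions. No purification buffer gets nucleotide.

We can be reasonably, though not entirely, confident of obtaining mostly nucleotide-free monomer. Our two precautions are to pool only the monomer peak, and to check the supernatant of a heat-denatured aliquot for nucleotide absorbance near 253 nm before committing protein to the calorimeter.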